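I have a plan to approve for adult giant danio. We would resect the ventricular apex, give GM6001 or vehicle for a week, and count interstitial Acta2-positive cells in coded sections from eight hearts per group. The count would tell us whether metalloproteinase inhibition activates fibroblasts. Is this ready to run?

Only one stain says which cells I'm counting, and its reputation comes from mammals. Elsewhere, unrelated lineages may share a marker and have their behaviour misattributed. I remember that Cdh5, used to target genes in vessel lining, also targets nerve sheaths in mouse skin.

So I might blame fibroblasts for somebody else's expansion. In resected zebrafish, the extra Acta2-positive cells under GM6001 lack a col1a2 fibroblast reporter, while fibroblasts activate without detectably inducing acta2. For giant danio, that's only a suspicion.

I'll ask for col1a2 and tcf21 probes, plus an endothelial marker, and calculate the fibroblast share of nonvascular Acta2-positive cells. We'll judge activation by fibroblast numbers and their periostin and fibronectin expression. Acta2 alone won't earn even "myofibroblast-like".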